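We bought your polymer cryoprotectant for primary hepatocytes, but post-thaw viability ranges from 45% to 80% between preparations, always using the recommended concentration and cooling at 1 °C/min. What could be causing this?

The likeliest cause is variation in the hepatocytes before freezing, since donor condition, fat content, ischemia and digestion all affect survival. In order, I'd check:

- Starting quality. Aim for at least 85% viability, clean up poorer preparations with Percoll, and keep cells cold and freeze promptly.
- Handling. Standardize cell density and time in cold freezing medium, plus DMSO concentration if your protocol includes it. Thaw at 37 °C until a sliver of ice remains, dilute promptly into warm medium, and spin at 50 to 100 g for five minutes.
- Ice nucleation. Vials supercool by different amounts even at 1 °C/min, so seed ice at around −5 to −7 °C or add a nucleation step.
- Storage. Move vials to below −150 °C within a day, as hepatocytes deteriorate at −80 °C.

To separate these, have one person thaw three vials each from a good and a poor preparation. Agreement within each points to the preparation or its freezing run, while scatter suggests nucleation or vial handling.

Next time, freeze some cells in your standard 10% DMSO medium alongside, and compare viable yield and 24-hour attachment. If only the polymer group varies, send us those results, the lot numbers and your protocol so we can investigate.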